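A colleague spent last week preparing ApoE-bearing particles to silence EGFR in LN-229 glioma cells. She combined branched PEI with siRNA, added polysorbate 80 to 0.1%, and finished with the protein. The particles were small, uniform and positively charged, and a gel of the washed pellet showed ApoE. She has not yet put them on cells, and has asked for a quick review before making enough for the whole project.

Remake the particles without polysorbate, and test them on cells before scaling up. The precoat works on solid nanoparticles, but on siRNA polyplexes it can remove nearly all uptake. None of her checks would reveal this, since inactive complexes can look excellent in buffer and even carry more ApoE. They may disintegrate in medium, although that is unproven. Lowering the surfactant is no dependable fix, as smaller amounts can destabilize PEI complexes.

She should mix PEI and siRNA at N/P 7 in 10 mM HEPES, pH 7.2, and wait half an hour. ApoE then goes straight in at 12.5 µg/mL for an hour on the bench. After 24 hours on cells in serum-free medium, she should compare trypan-quenched fluorescence with that from uncoated polyplexes and free siRNA, and measure EGFR knockdown separately. Polyplexes given polysorbate alone would show whether the surfactant harms her system.

She should anticipate only a slight improvement, possibly without useful silencing. If that is insufficient, a hydrophobic polymer is more likely to retain ApoE and benefit from it.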